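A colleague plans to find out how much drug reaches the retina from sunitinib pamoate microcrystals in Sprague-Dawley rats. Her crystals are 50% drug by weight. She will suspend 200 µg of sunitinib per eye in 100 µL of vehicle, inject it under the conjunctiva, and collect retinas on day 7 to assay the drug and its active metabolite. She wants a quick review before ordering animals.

The dose and assay can stay, but the injection should shrink to 5 µL. In albino rats, giving these crystals in 100 µL leaves retinal levels at one week roughly 20-fold lower than giving the same dose in 5 µL. Her plan would badly understate what the formulation can deliver, even though the bleb covers more sclera.

The dose will fit. At 50% loading she needs 400 µg of solids per eye, which is 80 mg/mL in 5 µL. Saline with 0.04% polysorbate 80 and 0.5% methylcellulose is a workable vehicle through a 27-gauge needle. She should mix just before dosing, since polysorbate can dissolve the crystals or make their sizes uneven within a day. If the needle clogs, she should add only enough vehicle to restore reliable delivery.

A large bleb might lose drug to conjunctival vessels or leak along the needle track. Neither explanation is established, and the smaller injection helps in both cases. I recommend going ahead with 200 µg, freshly suspended, in 5 µL.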